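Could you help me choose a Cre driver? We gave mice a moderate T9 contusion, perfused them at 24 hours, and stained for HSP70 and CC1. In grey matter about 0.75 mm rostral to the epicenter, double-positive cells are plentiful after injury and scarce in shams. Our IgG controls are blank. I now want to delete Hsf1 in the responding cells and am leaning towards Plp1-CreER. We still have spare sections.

Use those sections before ordering mice, because your responding cells may be neurons. A day after contusion, nearby grey matter neurons can become CC1-positive. Shams lack this labelling, and IgG controls do not test cell identity, so neither would warn you.

1. Stain HSP70, CC1, NeuN and SOX10 together, scoring grey and white matter separately at matched distances.
2. Estimate f, the fraction of CC1-positive cells that are neurons, from NeuN overlap in injured and sham mice. Injury can weaken NeuN, so also look for large cell bodies with large, pale nuclei.
3. Accept grey matter cells as oligodendrocytes only if they have both CC1 and nuclear SOX10.
4. Recalculate HSP70 positivity per mouse in CC1-positive neurons (N) and confirmed oligodendrocytes (O). Your original rate was f × N + (1 − f) × O, which can climb while O stays flat.

Evidence for this labelling is limited, so let your own tissue decide. If O rises, Plp1-CreER is reasonable. If the response is confined to neurons, choose a neuronal driver.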